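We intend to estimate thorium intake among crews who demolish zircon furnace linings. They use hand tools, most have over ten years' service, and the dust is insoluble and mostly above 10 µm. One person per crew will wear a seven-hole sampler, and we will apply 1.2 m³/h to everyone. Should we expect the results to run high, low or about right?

One wearer's filter will be standing in for several people's lungs. Any such substitution holds only if collection, exposure and breathing match, and mismatches in the same direction compound. Your head undercollects coarse dust and demolition is heavy work, so I suspect low results, which could leave the dustiest worker underprotected.

With mineral sands, bioassay can indicate intakes three to four times the air values, probably partly from these effects. The gap for furnace linings is unknown.

To find out, check your most exposed veterans by repeated 24-hour urine ICP-MS, provided that predicted excretion is detectable above unexposed controls. Model their intakes and compare them with air estimates for the same years. Also switch to a head validated for your dust, sample several people per crew, and use 1.7 m³/h for heavy work.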